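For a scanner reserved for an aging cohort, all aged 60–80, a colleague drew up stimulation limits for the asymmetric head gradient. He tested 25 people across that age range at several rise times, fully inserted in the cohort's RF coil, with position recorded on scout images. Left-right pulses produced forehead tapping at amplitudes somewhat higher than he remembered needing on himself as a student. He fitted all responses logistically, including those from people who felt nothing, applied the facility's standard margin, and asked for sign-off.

These limits can be approved as proposed. High left-right thresholds from older volunteers deserve a second look, because the axis that stimulates the face is the one most affected by age. They become misleading when the resulting limits are applied to younger people. Here the scanner serves only people aged 60–80, so the volunteers represent exactly those who will be scanned. Adding young adults would answer a question this facility does not face.

The other way this axis gets overestimated is through heads resting farther out during testing than during imaging, as can happen on a bench. His scout images document the working position in the actual RF coil, so that concern does not apply either. His memory of his own threshold is no reason for doubt, since individuals vary more than twofold.

He should use the fitted curves at the cohort's ages and full insertion, keep the standard margin below the median, and enter the limits without further reduction. The record should state the age range and position that they cover.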